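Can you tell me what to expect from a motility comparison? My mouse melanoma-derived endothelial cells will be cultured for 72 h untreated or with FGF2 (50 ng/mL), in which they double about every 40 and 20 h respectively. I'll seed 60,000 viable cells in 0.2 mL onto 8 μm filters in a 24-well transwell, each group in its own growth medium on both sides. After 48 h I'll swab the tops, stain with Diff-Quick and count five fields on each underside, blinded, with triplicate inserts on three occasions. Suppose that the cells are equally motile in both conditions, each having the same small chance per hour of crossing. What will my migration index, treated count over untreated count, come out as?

The index measures motility only if the number of cells cancels between the groups. Equal seeding ensures that at the start, but each group stays in its own medium for 48 hours, and cells can divide both before and after crossing. That interval allows 2.4 doublings with FGF2 and 1.2 without, giving roughly 5.3-fold and 2.3-fold expansion. If growth continues at those rates on both faces, the same fraction of each population ends up underneath, and the count ratio is 5.3 divided by 2.3, or about 2.3. Having the same medium on both sides removes a chemotactic gradient but leaves this difference intact.

Crowding could reduce the effect. A typical 24-well insert has an area of about 0.33 square centimetres, so 60,000 cells will be at or near confluence, and division on top may slow. However, the few cells that cross reach an open surface where they can keep dividing. Even if growth on top stopped completely, steady arrivals would expand by an average of roughly 2.6-fold with FGF2 and 1.6-fold without, giving an index of about 1.6. For the error to cancel, division would have to be nearly abolished or equalised on both faces, which is unlikely in growth medium. Swabbing and staining cannot distinguish a migrant from its daughters.

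The index should therefore come out at roughly 2, plausibly 1.6 to 2.3, despite identical motility, and it would look like reproducible stimulation of migration by FGF2. To measure motility, shorten the assay to about 4–6 hours, when the growth bias is only around 10% or less, or block division in both groups with a mitomycin C treatment verified to hold cell numbers steady without toxicity. Parallel unswabbed inserts can confirm equal total cell numbers, and direct tracking of single cells would give an independent check. With growth removed, the index should be close to 1.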